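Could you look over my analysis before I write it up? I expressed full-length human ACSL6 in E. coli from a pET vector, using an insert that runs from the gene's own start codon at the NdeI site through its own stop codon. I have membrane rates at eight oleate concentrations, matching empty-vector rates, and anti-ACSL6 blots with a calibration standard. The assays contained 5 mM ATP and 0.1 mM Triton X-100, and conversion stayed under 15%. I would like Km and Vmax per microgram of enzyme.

Your data are ready for the usual fit. The construct becomes a concern when an ACSL carries extra residues at its C-terminus. Even a short tag there can leave ACSL6 measurably active but about tenfold slower per enzyme than an N-terminally tagged version. Your insert retains its stop codon, so translation ends before any downstream vector tag, and there is nothing to reclone.

1. Subtract the empty-vector rate at each oleate concentration, matching the amount of membrane protein.
2. Read the ACSL6 amount from your calibrated blot, adding the monomer near 70 kDa to any dimer near 140 kDa.
3. Divide each net rate by the micrograms of ACSL6 in that reaction.
4. Fit v = Vmax × [S] / (Km + [S]), and report the apparent parameters with your assay conditions.

If your Vmax exceeds a published value, look up that paper's construct before doubting your result. Findings on the tag penalty vary among laboratories, so assay such a construct beside yours before attributing a gap to it.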